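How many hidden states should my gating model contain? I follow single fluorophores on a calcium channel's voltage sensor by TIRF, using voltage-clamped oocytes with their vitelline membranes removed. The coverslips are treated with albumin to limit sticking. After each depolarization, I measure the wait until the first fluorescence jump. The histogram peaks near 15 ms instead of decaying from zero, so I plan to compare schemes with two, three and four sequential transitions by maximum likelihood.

Establish when those molecules actually feel the step before you count states. Membrane lying against a coverslip is fed through a resistive sliver of saline and can take around ten milliseconds to charge, whatever the electrode reads. Even a single transition can then produce a peaked latency histogram, and your likelihood comparison will reward states that do not exist. Albumin makes the surface less sticky while barely widening the gap.

Collect new data on a hydrated support that conducts ions yet keeps the fluorophores within TIRF range. High-molecular-weight polyethylenimine serves this purpose, even though its charge resembles that of adhesive coatings. Incubate scrupulously clean glass with the 750,000 molecular weight polymer, at approximately 8.6 mg/mL in bath saline, for thirty minutes. Exchange the saline repeatedly, then settle the peeled oocyte onto the submerged surface.

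Support for this coating in single-molecule work is limited to long steps, so test your timescale directly. Underside di-8-ANEPPS signals should settle several times faster than your quickest proposed transition. Check also that individual spots remain visible and that their average matches macroscopic fluorescence, using cut-open recordings for the fast phase. Then compare your schemes using the new latencies.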